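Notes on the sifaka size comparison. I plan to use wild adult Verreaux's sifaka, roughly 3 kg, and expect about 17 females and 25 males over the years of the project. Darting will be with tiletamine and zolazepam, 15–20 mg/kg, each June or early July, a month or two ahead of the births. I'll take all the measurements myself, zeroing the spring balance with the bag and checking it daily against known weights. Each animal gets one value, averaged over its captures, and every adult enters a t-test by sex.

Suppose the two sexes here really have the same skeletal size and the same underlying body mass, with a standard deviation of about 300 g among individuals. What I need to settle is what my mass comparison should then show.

Let's start with what the balance weighs, which is the animal plus anything she is carrying. A month or two before births, many of our females will be pregnant. Averaging over captures won't remove that, because we catch them in the same season every year. So we need to put a size on it.

A newborn sifaka weighs roughly 100 g, and our fetuses still have considerable growing to do. Adding placenta, fluid and uterine growth, we might allow roughly 70 to 150 g per pregnant female. Not every female is pregnant every year, so the female mean might rise by roughly 50 to 100 g, or 2 to 3 percent of body mass.

Now we put the noise beside that. The standard error of the sex difference is 300 times the square root of (1/17 + 1/25), which is about 94 g. With 40 degrees of freedom, we need an observed difference of about 190 g to reach significance. Our pregnancy offset is only about half to one standard error, which lifts the chance of a significant result from 5 percent to roughly 8 to 18 percent. To make significance more likely than not, pregnancy would have to add nearly 200 g averaged over all females, pregnant or otherwise. That is a lot to ask of one small, unfinished fetus and its supporting tissues.

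So we should expect no significant sex difference in mass, with females perhaps 50 to 100 g heavier on average and a 95 percent confidence interval extending about 190 g either side of the observed difference. We should describe these as gestation-season masses and note which females later appear with infants, so that a small female excess isn't read as dimorphism. The comparison can go ahead as planned.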